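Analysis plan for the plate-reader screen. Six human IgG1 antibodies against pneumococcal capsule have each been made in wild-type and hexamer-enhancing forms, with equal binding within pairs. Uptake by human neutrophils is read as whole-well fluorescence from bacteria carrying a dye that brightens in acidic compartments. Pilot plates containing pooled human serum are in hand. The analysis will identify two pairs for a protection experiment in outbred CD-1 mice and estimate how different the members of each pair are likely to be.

Each well's signal arises from antibody, neutrophils and the complement supplied by the serum, so any gap within a pair is specific to that serum. A wild type that looks idle with human complement may work with mouse complement and protect mice. The pilot plates alone could therefore inflate the expected difference.

Selection will rest on new plates containing 2.5% CD-1 serum, which can be sufficient for human neutrophils. Matching plates will contain 2.5% IgG/IgM-depleted human serum. Both sets will carry twofold titrations from 8 µg/mL, no-antibody and irrelevant IgG1 wells, and every antibody in serum heated at 56°C for 30 minutes. Confocal imaging will verify internalization.

For each pair and serum, we will divide wild-type concentration by mutant concentration at matched raw fluorescence, stating a lower bound when no match exists. We will favor pairs active in both sera and expect a smaller animal effect where the mouse ratio is lower.

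Because this species difference is known from only one antibody family, each wild type will enter the mice at its mutant's dose and threefold higher.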